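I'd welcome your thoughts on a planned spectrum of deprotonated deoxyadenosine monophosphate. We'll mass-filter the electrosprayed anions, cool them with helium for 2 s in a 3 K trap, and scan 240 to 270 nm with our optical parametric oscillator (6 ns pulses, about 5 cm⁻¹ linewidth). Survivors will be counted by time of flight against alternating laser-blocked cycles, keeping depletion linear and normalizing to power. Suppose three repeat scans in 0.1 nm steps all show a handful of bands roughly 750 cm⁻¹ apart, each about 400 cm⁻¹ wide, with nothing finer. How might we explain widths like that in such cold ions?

The widths most likely belong to the ions themselves, with each band being an envelope of many vibronic transitions, blurred together by a short excited-state lifetime.

Could the laser be responsible? Its 5 cm⁻¹ linewidth is one eightieth of the observed width, so it adds about 1% at most. Your 0.1 nm steps correspond to roughly 15 cm⁻¹, giving more than 25 points across each width, and you would readily see much narrower features. Linear depletion also rules out appreciable saturation broadening.

Cooling removes most hot bands and narrows the rotational envelope, but it does not limit which upper-state vibrations can be excited. The absorption here is mainly adenine ππ* excitation, and the 750 cm⁻¹ spacing is consistent with a progression in a ring vibration. Each member can carry closely spaced combinations with soft motions of the base, sugar and phosphate. Any additional conformers frozen in during cooling would contribute slightly shifted copies.

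Excited adenine also undergoes very fast internal conversion, even when cold. A lifetime of 100 fs gives a line about 50 cm⁻¹ wide, enough to merge such closely spaced structure. Attributing the whole 400 cm⁻¹ to lifetime would require about 13 fs, which you should treat as a rough lower bound, since the spectrum does not separate decay from congestion.

You can report these as intrinsic vibronic band widths, which a narrower laser would not sharpen.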